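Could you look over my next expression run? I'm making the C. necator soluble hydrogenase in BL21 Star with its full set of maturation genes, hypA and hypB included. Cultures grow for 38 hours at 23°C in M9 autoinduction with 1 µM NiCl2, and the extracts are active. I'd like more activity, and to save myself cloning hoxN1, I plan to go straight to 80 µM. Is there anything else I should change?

The best nickel dose differs between hydrogenase systems, for reasons still unknown. IPTG-induced regulatory enzyme can improve up to 100 µM even alongside a permease, but yours typically plateaus by 1 µM without one, and 25–100 µM may hurt. Extra nickel partially rescues strains lacking HypA/HypB, yet won't deliver HoxN1's two- to threefold gain, so do the cloning.

Reports conflict, so check each strain at 0, 0.3, 1, 5, 25, 100 and 500 µM, using three flasks per dose. Track growth and specific activity, then use the least nickel that maximizes activity.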